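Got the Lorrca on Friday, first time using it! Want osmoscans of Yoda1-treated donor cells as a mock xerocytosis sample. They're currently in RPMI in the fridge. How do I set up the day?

I'd treat the cells on Friday, one tube at a time just before each scan, and get a normal untreated curve first. If they have already had Yoda1, or have spent more than a day or two in RPMI, get fresh blood if you can, since storage changes hydration. Otherwise, use them with a control stored the same way.

Beforehand, ask the owner to walk you through startup and check that there is enough low and high osmolality PVP, plus about a dozen isotonic vials. On the day, allow an hour for the reagents to reach room temperature, the instrument to reach 37 °C and the lines to be primed without bubbles. Use the standard osmoscan at 30 Pa. The usual load is about 200 µL of blood in 5 mL of isotonic PVP, mixed gently, but follow the local cell count. Practice on fresh whole blood and budget 15 minutes per scan with rinsing.

Wash your cells into HEPES saline with glucose and 2 mM calcium, and warm them for 30 minutes. Don't skip this wash: 1 µM Yoda1 should dehydrate them within 30 minutes in saline, but can take about 6 hours in RPMI with Albumax, probably because RPMI has only about 0.4 mM calcium. For each scan, treat 4 mL at 2% hematocrit for 30 minutes at 37 °C, then spin and resuspend to 200 µL in the same supernatant. Run DMSO, then 1, 5 and 15 µM Yoda1, starting tubes 15 minutes apart. Repeat the best dose and finish with another DMSO to check drift.

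You want a left shift, with lower Omin and Ohyper and a largely preserved EImax. If the curve collapses, reduce the dose or time. If nothing moves, try 1 µM A23187, since a response to that points to the Yoda1 stock. For a fallback mimic, valinomycin in buffers of graded potassium gives adjustable dehydration without calcium loading.

Export the raw curves, because automatic indices can mislead on strongly shifted samples, and leave time for the full cleaning cycle before the PVP dries.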